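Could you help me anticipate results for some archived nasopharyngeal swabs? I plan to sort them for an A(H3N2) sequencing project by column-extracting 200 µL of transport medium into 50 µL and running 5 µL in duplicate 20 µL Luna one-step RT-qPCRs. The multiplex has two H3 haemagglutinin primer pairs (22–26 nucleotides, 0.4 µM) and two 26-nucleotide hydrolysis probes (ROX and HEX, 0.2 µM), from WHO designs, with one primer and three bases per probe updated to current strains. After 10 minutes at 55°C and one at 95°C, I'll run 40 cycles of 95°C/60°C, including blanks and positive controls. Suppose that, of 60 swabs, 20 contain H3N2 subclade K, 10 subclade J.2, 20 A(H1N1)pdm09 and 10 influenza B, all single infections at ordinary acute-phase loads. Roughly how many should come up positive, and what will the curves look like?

A hydrolysis probe gives a rising signal when two primers amplify a target and the probe binds between them, so that the polymerase cleaves it. Each positive therefore needs three sequences to match in the right arrangement at 60°C. Your extraction puts the equivalent of about 20 µL of transport medium into each reaction, which at acute-phase loads usually means thousands to millions of copies, comfortably above the detection limit.

Since you have changed the oligonucleotides, it is reasonable to ask whether they could now pick up the other viruses. That would require H1 or influenza B sequence to support both priming and probe binding. Their haemagglutinin genes differ from H3 at something like half their positions or more, and a few substitutions towards current H3 strains will not bridge that gap. Primer dimers give essentially no probe signal, and slow probe breakdown produces baseline drift that would also appear in your blanks. Subclades K and J.2, by contrast, are close relatives, and the updated oligonucleotides should recognise both.

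Expect about 30 of the 60 swabs to be positive: the 20 subclade K and the 10 J.2 specimens. The 20 H1N1pdm09 and 10 influenza B swabs should be negative.

The H3N2 specimens and positive controls should give a flat baseline, a steep exponential rise and a plateau in both ROX and HEX. As a rough estimate, most specimens will cross threshold between cycles 18 and 32, with duplicates within about half a cycle. The two channels should track each other, although their plateau heights may differ and one may consistently cross a cycle or two earlier. The other swabs and the blanks should stay flat through cycle 40.

K and J.2 will look alike at this stage, so take all the positives forward and let sequencing separate them, starting with those below roughly cycle 30.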